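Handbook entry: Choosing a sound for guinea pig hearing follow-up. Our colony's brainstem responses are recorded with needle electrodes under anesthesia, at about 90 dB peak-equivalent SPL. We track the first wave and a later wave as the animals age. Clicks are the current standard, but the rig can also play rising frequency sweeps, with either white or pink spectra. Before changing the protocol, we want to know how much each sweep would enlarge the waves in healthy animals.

Measure each cochlear region's response to the actual sweep, or chirp. Loud chirps can shrink basal responses while realigning them, probably because they stagger low- and high-frequency drives that reach the base together during a click. In humans, pink spectra deepen this loss without improving percentage apical gain, leaving less benefit even for wave V. That evidence is limited, and guinea pigs need their own check.

1. Match each click and chirp in magnitude spectrum and energy, so that only timing differs. Use guinea pig delays, since the standard 4.54 × f^(−0.436) ms, with f in kHz, describes humans.
2. Record both stimuli at the working level, because spread of excitation depends on intensity. Do so in quiet and in spectrally matched highpass noise. The human cutoffs are 0.5, 1, 2, 4 and 8 kHz; extend them upward for this species.
3. Subtract successive responses to isolate bands for both stimuli. This step matters most, because shifting click bands preserves their size and can never show a loss.
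4. Align click and chirp waveforms within each band, then integrate absolute amplitude around each wave. Replace the human windows of about 2–5 and 5–9 ms with ones that fit your animals' earlier peaks.
5. Calculate 100 × (chirp − click)/click per band, and bootstrap over animals. Synchronization alone predicts no negative values, so basal losses indicate a competing effect.
6. Check that the band pattern explains the unmasked response, then choose the spectrum. The first wave relies heavily on the base and has most to lose.
7. Before retuning a chirp for that wave, check whether the interwave interval falls steadily with band frequency, and whether aligning bands on average first-wave latencies enlarges it more than later-wave alignment does. Otherwise, retuning is unlikely to help. Verify any individual alignment on held-out trials, because noise also aligns.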